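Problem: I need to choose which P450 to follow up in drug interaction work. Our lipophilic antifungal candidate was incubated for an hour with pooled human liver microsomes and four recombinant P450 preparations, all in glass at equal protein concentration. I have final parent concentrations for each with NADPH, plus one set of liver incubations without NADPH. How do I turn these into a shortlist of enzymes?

Diagnosis: These data cannot support a shortlist. Hydrophobic compounds disappear without being metabolized, and that loss can differ between preparations by tens of percentage points, even in glass at equal protein. Subtracting the liver control could give an inactive enzyme its entire apparent turnover, or conceal an active one. Adsorption is a suspected cause, but evidence is limited, so measure the loss in your own materials.

What to report now: Give percent parent recovered for each recombinant preparation and mark its fraction metabolized as undetermined. Do not circulate a tentative ranking. Only the liver incubations have a usable control.

Remedy:

1. Repeat every preparation with and without NADPH, in replicate. Include a microsome-free blank, and test non-expressing host microsomes with NADPH for host activity.
2. Measure parent at zero and at several times, starting early. Compare it with the amount added to catch immediate loss.
3. Limit plastic contact and extract everything identically. An equal volume of acetonitrile does not guarantee full recovery.
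4. For each preparation, calculate percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Call differences within replicate scatter unresolved.
5. If background loss or scatter rivals depletion, rely on metabolites quantified against authentic standards, checking the substrate for metabolite impurities. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Missed or adsorbed products make this a lower bound.
6. Compare rates only while product rises linearly, since preparations can plateau at different times.
7. Check that products roughly cover the depletion. Report any large gap as unexplained loss, and list measured and nominal drug concentrations.

Shortlist the enzymes that form product above the host background, or whose depletion clearly exceeds the loss in their own reproducible controls and is not explained by host activity.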